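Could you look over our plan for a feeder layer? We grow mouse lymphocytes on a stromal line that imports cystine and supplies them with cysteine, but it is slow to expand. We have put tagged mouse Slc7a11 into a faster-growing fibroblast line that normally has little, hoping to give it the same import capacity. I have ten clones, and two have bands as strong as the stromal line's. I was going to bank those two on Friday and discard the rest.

Choose what to bank by cystine uptake, and hold on to the darker clones. Added SLC7A11 tends to transport less per band than native protein, even at moderate levels, probably because it competes with other transporters for SLC3A2 to reach the surface. Assay unstressed clones, parent and stromal cells together with radiolabelled cystine, using a linear time point and an erastin control. Keep clones matching the stromal background-corrected counts per cell, expecting heavier bands. Evidence is limited to a few tagged lines, so this also tests whether your mouse cells show the gap.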